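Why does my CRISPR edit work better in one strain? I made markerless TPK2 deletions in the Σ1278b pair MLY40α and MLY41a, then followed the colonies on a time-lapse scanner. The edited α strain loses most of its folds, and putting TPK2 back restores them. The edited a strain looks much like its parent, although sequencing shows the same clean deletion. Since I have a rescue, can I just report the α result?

This pattern arises when a deletion lands in a strain that already has an enhancing mutation. Although nominally congenic with MLY41a, MLY40α carries RIM15 1216G>T, a stop at codon 406 that removes the kinase domain. That barely changes colonies until TPK2 or MGA1 is also lost, when much of the folding disappears. Your rescue cannot expose this, because it simply recreates the nearly normal parent.

Sequence RIM15 in both stocks. Report the edit in the verified intact strain as the single deletion, and label the other a double mutant.

Mating type also matters a little, since α colonies in this lineage are less elaborate whatever their RIM15 allele. To separate the effects, cross a marked tpk2Δ in MLY41a to a MATα rim15Δ with a different marker, and dissect tetrads. Grow several segregants of all four genotypes together on yeast extract and peptone agar with 0.5% glucose. Score day-six scans blind, asking within each mating type whether the double mutant loses more structure than both singles added together. Finally, restore RIM15 in your edited α strain, which should bring back most of its folds.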